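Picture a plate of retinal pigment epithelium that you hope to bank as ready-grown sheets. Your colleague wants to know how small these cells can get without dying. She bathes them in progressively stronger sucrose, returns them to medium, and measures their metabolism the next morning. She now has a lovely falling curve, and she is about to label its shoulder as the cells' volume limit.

Would salt put that shoulder in the same place? She cannot tell. We think of sugar as gentle, yet attached endothelial cells can fare worse in sucrose than in sodium chloride at equal nominal osmolality. Not every lab finds this, so she must ask her own cells.

Have her run both solutes together, with identical buffer, timing and measured osmolalities. If the curves coincide, shrinkage is the likely culprit. If they part, suspect something more. Either way, she picks an osmolality that both show to be safe. Divide isotonic osmolality by that, and you have her minimum fraction of osmotically active volume.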